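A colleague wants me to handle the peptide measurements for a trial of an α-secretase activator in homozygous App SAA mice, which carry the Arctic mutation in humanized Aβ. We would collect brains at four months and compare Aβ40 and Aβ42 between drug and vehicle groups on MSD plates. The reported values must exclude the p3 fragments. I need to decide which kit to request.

What would each kit count? Both capture peptides by their C-terminal ends, and p3 shares those ends with Aβ40 and Aβ42. Any discrimination has to come from the detection antibody. Since p3 begins at residue 17, it retains the 4G8 site and lacks the N-terminal region that 6E10 needs.

Ordinarily I would resist choosing 6E10 just because the Arctic mutation leaves its epitope alone. In homozygous App SAA brain at this age, the 4G8 kit offers better sensitivity, and I'd take it if detection were the only concern. Here, though, p3 has to stay out of the numbers. An α-secretase activator could raise p3 while lowering Aβ, and an assay able to see both could hide the response. Extra sensitivity, whatever its source, would not repair that.

So the conventional choice holds. Every mouse makes the same humanized peptide, and I can compare the groups directly, balancing them across plates and listing both concentrations with their ratio. I'll request the V-PLEX 6E10 kit.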